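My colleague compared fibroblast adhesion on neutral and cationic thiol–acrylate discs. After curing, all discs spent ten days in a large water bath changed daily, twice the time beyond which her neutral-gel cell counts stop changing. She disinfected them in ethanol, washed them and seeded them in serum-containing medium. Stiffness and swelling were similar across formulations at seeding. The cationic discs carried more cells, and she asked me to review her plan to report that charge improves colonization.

Her plan is sound. A charge comparison can mislead when gels go from the mold to the culture plate with only a quick rinse. Leftover polymer or solvent probably suppresses attachment on neutral gels, while highly cationic ones compensate, so the benefit of charge looks much larger than it is.

Her finished discs, however, had ten days of water exchanges, well past the point where further soaking helps the neutral formulation. That is already thorough dialysis, and every formulation received it. She also checked stiffness and swelling afterward, which addresses the concern that ester hydrolysis during soaking left the gels mechanically different. Another purification experiment would add little.

I told her to proceed with the ordinary analysis. She should average fields within each disc and discs within each biological replicate, then compare live cells per square millimeter between formulations. She can report the cationic-to-neutral ratio with a confidence interval, describe the preparation, and conclude that charge improves colonization by these fibroblasts in this medium.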